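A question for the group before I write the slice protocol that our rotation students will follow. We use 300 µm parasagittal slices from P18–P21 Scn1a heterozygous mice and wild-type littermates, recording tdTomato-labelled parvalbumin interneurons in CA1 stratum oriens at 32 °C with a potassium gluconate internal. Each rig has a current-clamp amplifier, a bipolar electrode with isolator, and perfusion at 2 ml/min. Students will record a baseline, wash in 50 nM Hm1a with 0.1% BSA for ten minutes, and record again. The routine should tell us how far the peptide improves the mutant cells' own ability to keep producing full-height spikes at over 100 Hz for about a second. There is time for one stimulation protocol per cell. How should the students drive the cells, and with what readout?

My default would be long current steps through the patch pipette, but I want to check that they answer this particular question. The bipolar electrode could drive the cells synaptically, but failures would then mix intrinsic excitability with synaptic depression and recruited inhibition. Antidromic stimulation would depend on axonal threshold at the electrode, which Hm1a might itself change. Neither isolates the cell's own ability to sustain firing.

Trains of brief current pulses are more tempting, because they fix the frequency. However, the gaps let the membrane repolarise and sodium channels recover, and strong pulses can force spikes from a weakened cell while contaminating their measured height. That risks hiding the deficit. Hm1a slows Nav1.1 inactivation, so sustained depolarisation, where reduced sodium channel reserve shows up as shrinking spikes and block, is the relevant challenge.

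Will steps reach the required rate? Healthy parvalbumin cells at this age and 32 °C normally exceed 100 Hz, so I need not impose it. A single amplitude could miss the point of failure, but an ascending family covers that and is still one protocol. Counting every deflection would reward stunted spikes, so I need a height criterion. Peptide loss to tubing is already addressed by the BSA. Drift over ten minutes of whole-cell recording remains a risk, because it can change spike height without any drug.

I am confident that ordinary steps are right. I would have students give one-second steps from about −70 mV, in 50 pA increments every ten seconds, up to block or a preset ceiling such as 1 nA, and repeat the identical family in Hm1a. The readout is full-height spikes per step against current, defining full height in advance as, say, overshooting 0 mV and retaining 80% of the first baseline spike's amplitude. They should report the paired change at the strongest steps, including whether such spikes still exceed 100 Hz in the final 200 ms, against wild type. Interleaved cells given BSA alone will control for drift.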